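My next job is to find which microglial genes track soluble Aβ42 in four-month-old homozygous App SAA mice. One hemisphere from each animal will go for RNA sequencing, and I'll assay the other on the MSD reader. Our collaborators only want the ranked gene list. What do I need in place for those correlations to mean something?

The list depends on ordering the mice correctly by Aβ42, and readings near background would scramble that order. My instinct is 6E10, because the Arctic mutation hits the 4G8 epitope. But for this tissue the V-PLEX 4G8 kit is actually more sensitive, for reasons still unresolved. I'll carry Aβ42/Aβ40 alongside concentration to cancel any shared detection factor. Wild-type concentrations won't enter the model until I've compared recovery of equal Arctic and mouse peptide spikes in pooled extract. I'll build the gene ranking on 4G8 measurements.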